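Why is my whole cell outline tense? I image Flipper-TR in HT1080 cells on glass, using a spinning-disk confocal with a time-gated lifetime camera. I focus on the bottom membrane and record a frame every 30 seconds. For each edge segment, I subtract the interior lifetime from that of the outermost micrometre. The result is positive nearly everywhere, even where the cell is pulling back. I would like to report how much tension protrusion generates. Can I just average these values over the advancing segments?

Best answer: That average would overstate it. Membrane stuck to glass has a lifetime about 0.25 ns shorter than free membrane. At the outline, your optical section also collects free membrane curving upward, which best explains a high-lifetime rim 1–2 µm wide. The rim needs no actin activity, so retracting edges have it too, and a spinning disk sees the same geometry as a point scanner. Look for protrusive tension in the decline beyond it.

1. Add a plane about 3 µm above your time-lapse plane. Segment the upper plasma membrane and measure the top-bottom difference on your own camera.
2. Label segments as advancing above +0.2 µm/min, retracting below −0.2 µm/min, and quiet in between.
3. Bin lifetime by distance d from the outline, to at least 10 µm where possible. An "interior" at 5 µm is still inside a protrusion's gradient.
4. Repeat after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The distance at which this profile flattens is your rim width. Measure it, since your section thickness may differ from other people's.
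5. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d), using cells of similar shape. The subtraction is established for micropatterned cells, so use patterns if you can.
6. Compare the classes by slope and absolute lifetime beyond the rim. If you have no matched control, leave the outer 2 µm out of your fits.

Advancing segments should decline roughly linearly over about 10 µm, while retracting ones should drop straight to a low plateau. Arrest should erase the long slope but keep the rim and the top-bottom difference. Inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the slope.

Report nanoseconds unless you have calibrated this cell type, because lipid composition also affects the probe.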